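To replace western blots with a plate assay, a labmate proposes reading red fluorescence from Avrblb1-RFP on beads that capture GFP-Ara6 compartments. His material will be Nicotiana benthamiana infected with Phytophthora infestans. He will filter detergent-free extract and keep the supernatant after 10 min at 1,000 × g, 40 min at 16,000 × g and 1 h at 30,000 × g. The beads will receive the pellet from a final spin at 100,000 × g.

Most of the Avrblb1 that can be captured with Ara6 from these last two pellets comes from the 30,000 × g one. The final pellet gives only weak co-purification, so his plate reader would be measuring a needlessly small signal against bead background. Seeing both tags in the crude input would falsely reassure him, as each pellet contains bait and effector. He should leave the first two spins unchanged, resuspend the pellet from the hour at 30,000 × g, and build the plate assay on beads incubated with that material.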